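Separately named markers in a published fungal microsatellite panel can overlap in the genome, so anyone who treats each marker as an independent locus may be counting the same stretch of DNA twice. In the ten-marker *Lecanosticta acicola* panel, MD11 lies within MD1 and MD6 partly overlaps MD10, leaving at most eight independent loci. These positions rest on a brief observation in one assembly, of isolate AI6289.

In any organism, overlapping markers are tightly linked, whereas testing for random mating with the standardized index of association, r̄d, assumes unlinked loci. Keeping both members of a pair is therefore likely to push r̄d upward, toward a false conclusion of clonality. The size of the effect isn't established. MD6 and MD10 in particular may share only flanking sequence and score separate repeats, which could mutate independently enough to have little effect on r̄d.

How often other panels contain overlaps isn't established either, but mapping is cheap, so do it by default. A workable method is to search the marker sequences against the closest assembly with blastn and compare their boundaries. Group any markers that are nested, overlapping or close together. Markers on different contigs may still be linked.

If you find such groups, the first thing to try is keeping one marker from each. For the panel above, keep either MD1 or MD11, either MD6 or MD10, and the other six. This removes the known overlap but may distinguish fewer genotypes. Redefine multilocus genotypes from the retained markers, clone-correct, and test r̄d with 999 permutations. Then repeat with the other member of each pair. If pruning changes the conclusion, run a separate control that drops the same number of unrelated markers from the full panel, to help distinguish redundancy from lost power.

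Without a usable assembly, try screening for redundant pairs by cross-tabulating alleles and running poppr's `pair.ia`. Pairwise association does not prove physical linkage, so report any removals as a sensitivity analysis. Association that remains after pruning can also come from pooling distinct lineages, so try testing within each before concluding that reproduction is clonal.

Keep every marker when a genetic map or chromosome-level assembly shows that they are unlinked, or when you only need to identify exact multilocus matches, since a redundant marker cannot merge distinct genotypes. When markers overlap and your test assumes independence, compare the full and pruned panels. If they agree, report the conclusion as robust to pruning. If they disagree, use the pruned result and say whether lost power could explain the difference.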